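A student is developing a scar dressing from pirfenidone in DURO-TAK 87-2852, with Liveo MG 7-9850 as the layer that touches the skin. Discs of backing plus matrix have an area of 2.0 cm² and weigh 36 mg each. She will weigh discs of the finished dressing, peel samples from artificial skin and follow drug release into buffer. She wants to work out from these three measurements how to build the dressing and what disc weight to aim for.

Consider first what produces a peel result. Force passes from the acrylic through the silicone to the artificial skin, and the weakest link gives way. Both the internal bond and the gel itself must outlast the skin contact.

Cured gel is designed to release from whatever it is pressed against. If laminated onto acrylic, it can release from that too and stay on the skin. Uncured silicone can flow into close contact and anchor as it crosslinks. It follows that she should cure it directly on the matrix. This mechanism is likely but unproven, and peeling samples made both ways will check the practical difference.

The gel must also set right down to that interface. Residual solvent can interfere, and thin coats have the least margin. She therefore needs a uniform matrix below 1% solvent and 15–20 mg/cm² of silicone, well clear of the unreliable region around 10.

Disc masses add, so silicone area weight is w = (coated mass − uncoated mass)/A. Her target mass is 36 + 2.0w, or 66–76 mg. A 56 mg disc would be borderline.

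Release reflects transport through both layers, so poor solubility in silicone does not alone justify a thinner coat. Thickness should matter little from 10 to 20 mg/cm², although the evidence is sparse and her own assay should confirm it.

The procedure follows from these requirements.

1. Dry to the solvent limit, initially trying 80 °C for 60 minutes.
2. Mount the cooled sheet flat on paper with the matrix exposed.
3. Prepare a bubble-free 1:1 mix and use it within about 30 minutes at 25 °C.
4. Spread it using a knife wider than the matrix.
5. Cure for 10 minutes at 100 °C or 20 minutes at 80 °C.
6. Weigh discs and reset the gap as needed.
7. Cover with low-density polyethylene and cut.
8. Test peel, content and release. Trace any smear or transfer back to drying, thickness or cure.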